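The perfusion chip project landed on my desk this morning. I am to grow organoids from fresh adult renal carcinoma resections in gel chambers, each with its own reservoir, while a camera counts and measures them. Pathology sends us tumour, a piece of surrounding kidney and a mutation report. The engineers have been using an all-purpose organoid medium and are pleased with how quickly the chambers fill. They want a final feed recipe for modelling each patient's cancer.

A full chamber doesn't tell me what filled it. The camera will count normal kidney organoids too, and a generous feed could let them take over just as it can in a dome. I need a feed that tumour cells tolerate better than their neighbours do.

Could I pick it from the mutations? VHL loss would tempt me to remove EGF, and intact Wnt and TGF-β pathways would persuade me to keep R-spondin1 and A83-01. That gets it backwards. These cancers generally need EGF, while the other two mainly help normal cells. My default is therefore to keep EGF and exclude that pair from first loading. Here is how I will check it.

1. I will prepare Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are conventional starting amounts. Adding R-spondin1, A83-01, noggin and FGF10 at our usual levels gives my rich reference.
2. I will fill other reservoirs with versions lacking one factor each. All cells get 10 µM Y-27632 during dissociation and for seven days.
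3. I will load equal cell numbers from several tumours and their surrounding kidney into separate chambers, covering every feed at the same flow rate. The normal chambers are essential, because only they show whether an omission is selective.
4. At two weeks, I will divide each count by that sample's reference count. I will drop factors where the tumour stays near one, especially if normal kidney falls.
5. I will look through the images, since removing SB202190 can make tumour organoids hollow without the count warning me.
6. I will run the combined omissions for several passages, in case one factor was covering for another.

Separate chambers cannot tell me how well this protects a mixture. Before signing off, I will compare histology, mutations and copy number with each resection, following 3p loss and any VHL mutation across passages in clear cell cases.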